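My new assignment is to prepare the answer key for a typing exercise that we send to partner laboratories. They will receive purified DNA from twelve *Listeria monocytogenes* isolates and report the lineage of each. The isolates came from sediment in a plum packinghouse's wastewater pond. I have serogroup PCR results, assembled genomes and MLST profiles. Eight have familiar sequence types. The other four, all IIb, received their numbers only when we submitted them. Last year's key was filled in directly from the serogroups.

If I reuse last year's approach, I could fail a laboratory for giving the right answer. The serogroup assay has no way to exclude lineages III and IV, and some members of lineage III type as IIb because they carry ORF2819. I cannot dismiss that lineage as a rarity, since it can be well represented in fruit packinghouses, and this pond drains one. Four previously unseen sequence types (STs) give me good reason to check. Even unanimous PCR results from our partners would not settle it, as everyone would be detecting the same real marker.

I will start by entering the recorded lineages of the eight familiar STs. They require no tree. The other four will sit in the draft as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

Next I will compare their profiles with the database, allele by allele. If one agrees at six of seven loci with a member of an established clonal complex, it joins that complex and normally shares its lineage. If it differs from all other STs at two loci or more, it is a singleton and must be placed phylogenetically.

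For that, I will call core-genome MLST alleles for the singletons and for reference genomes covering all four lineages. Leaving out III and IV would defeat the purpose. From the pairwise allele differences I will make a neighbor-joining tree and see which references each isolate clearly falls among. An alignment of the seven concatenated genes would serve if I lacked assemblies, but genomes are preferable. Anything still ambiguous stays out of the scored set.

Finally, I will check each placement against its serogroup. In a conflict, the key will take its lineage from the tree and show IIb in a separate field, with no serotype deduced.

All four could still prove to be lineage I, as IIb isolates generally do. The documented exceptions are too few to give me odds, so each answer has to rest on that isolate's own sequences.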